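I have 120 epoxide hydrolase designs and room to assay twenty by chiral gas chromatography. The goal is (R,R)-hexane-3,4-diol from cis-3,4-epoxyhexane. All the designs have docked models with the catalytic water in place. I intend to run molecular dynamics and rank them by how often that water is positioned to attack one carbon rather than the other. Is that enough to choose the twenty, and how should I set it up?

Yes, that is a sensible screen. The thing to check is what sits on the reacting carbons. Phenyl rings or other bulky or conjugating groups can make selectivity depend on clashes and orbital alignment that appear only in the transition state, which then needs a quantum chemical model. Your substrate is small and aliphatic, with just an ethyl group on each carbon, so go ahead with counting.

Run several independently started simulations per design and discard the equilibration periods. Define a near-attack conformation by the distance from water oxygen to carbon, the attack angle and the catalytic hydrogen bonds. Keep that definition the same for both carbons and every design.

Work out which attack gives the (R,R)-diol, remembering that the attacked carbon inverts. If W frames lead to that product and U frames lead to its mirror image, estimate ee as (W − U)/(W + U). Add runs where replicates disagree enough to change your selection.

Choose twenty designs that combine a high predicted ee with frequent reactive poses, and assay them alongside the parent.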